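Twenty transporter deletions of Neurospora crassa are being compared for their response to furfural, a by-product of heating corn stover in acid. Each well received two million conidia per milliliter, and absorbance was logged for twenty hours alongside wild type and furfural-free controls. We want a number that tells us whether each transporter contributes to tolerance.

A conidium germinates, builds initial biomass, then keeps extending hyphae. Overnight absorbance probably weights the first two stages, so normal readings cannot exclude a later defect. Hence every strain also needs several days on agar. Model its extension rate after recovery as baseline rate × wild-type furfural response × S. Rearranging gives S = (mutant treated/untreated rate) / (wild-type treated/untreated rate), with sensitivity below one. Rates omit germination and lag, so score those separately. Use moderate and strong doses, roughly 30 and 60 mM, and retain repeatable hits from either format, since neither is known to catch everything.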